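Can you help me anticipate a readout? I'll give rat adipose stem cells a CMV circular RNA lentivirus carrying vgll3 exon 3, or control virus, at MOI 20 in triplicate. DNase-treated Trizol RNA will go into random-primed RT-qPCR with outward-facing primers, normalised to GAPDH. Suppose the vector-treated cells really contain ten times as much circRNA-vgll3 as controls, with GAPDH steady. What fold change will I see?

I start with what outward-facing primers need, which is the end of exon 3 joined to its beginning. The vector will probably make some unspliced linear RNA, but on a single copy of the exon the primers point away from each other and give no exponential product.

Could linear RNA carry that junction anyway? Trans-splicing or transcription repeatedly around a circular template can produce tandem exons, and DNase would not remove those RNAs. To turn tenfold into twentyfold, though, they would have to supply as many junctions as all the real circles. That worries me more with abundant transfected plasmid. Here I expect mainly integrated proviruses, each with one exon copy, so tandem transcripts should be a minor contribution. RNase R resistance could confirm that.

I also wonder about reverse transcriptase travelling around the circle and copying the junction repeatedly. Since both groups contain the same circle and get the same random-primed reaction, that gain should cancel in the ratio.

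I therefore expect about a tenfold increase. With steady GAPDH and near-perfect amplification efficiency, the circle should cross threshold roughly 3.3 cycles earlier in the vector-treated cells.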